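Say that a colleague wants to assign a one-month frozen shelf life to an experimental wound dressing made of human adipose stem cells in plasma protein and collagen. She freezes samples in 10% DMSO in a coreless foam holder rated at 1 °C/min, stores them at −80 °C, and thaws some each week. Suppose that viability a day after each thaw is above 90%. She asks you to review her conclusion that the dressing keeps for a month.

Her readings show next-day survival, whereas a shelf life needs a dressing that still grows and secretes. Coreless holders can cool in about a third of the time that cored ones take. This material looks equally viable from either after a day, yet by four days the faster holder's samples show no rise in density, roughly threefold the dead fraction and about a quarter of the IL-8.

She should first record repeated cooling curves from a vial of medium in the filled holder, looking for about 30 minutes or somewhat more from −10 to −40 °C. A much shorter time doesn't itself prove injury, so she should then share one batch between her holder and a slower one, changing over if recovery improves.

Next she should repeat the storage series, reading dead fraction, cell number, gel size, IL-8 and VEGF at 24 and 96 hours against unfrozen dressings of the same batch. The shelf life to report is the longest tested storage after which death stays level, cells increase and secretion accumulates.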